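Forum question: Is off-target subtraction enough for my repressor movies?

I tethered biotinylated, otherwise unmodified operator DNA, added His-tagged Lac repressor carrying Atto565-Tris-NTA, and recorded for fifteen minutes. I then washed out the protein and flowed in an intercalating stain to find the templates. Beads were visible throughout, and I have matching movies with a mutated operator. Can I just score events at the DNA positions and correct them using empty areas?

Best answer: Spots appear in such movies when protein binds DNA or sticks to the surface. A third source arises if the DNA carries a mapping dye that attracts the protein's label, as reported for Atto633 with Atto565-Tris-NTA. Empty areas miss those events and bleaching leaves remnants, so that dye should be cut off before protein goes in.

Your stain arrived after the recording, so no mapping dye was there to attract anything. Go ahead: correct drift with the beads, score DNA positions, correct for background using equally sized empty regions, and compare the operators.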